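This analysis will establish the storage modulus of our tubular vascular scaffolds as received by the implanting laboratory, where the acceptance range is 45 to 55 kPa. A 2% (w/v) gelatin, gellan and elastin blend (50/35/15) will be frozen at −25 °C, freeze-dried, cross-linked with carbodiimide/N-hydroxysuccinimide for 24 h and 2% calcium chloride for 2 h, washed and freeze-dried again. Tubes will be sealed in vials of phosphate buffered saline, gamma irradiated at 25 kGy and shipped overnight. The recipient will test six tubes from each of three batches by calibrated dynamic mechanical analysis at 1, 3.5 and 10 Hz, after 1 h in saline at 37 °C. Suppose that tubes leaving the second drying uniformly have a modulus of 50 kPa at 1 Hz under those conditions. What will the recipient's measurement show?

Let's mark where the 50 kPa was measured, which is after the second drying. Freezing, carbodiimide coupling, calcium treatment and washing are already included in that number, as is an hour in warm saline. What we have added since is a sealed vial of buffer, irradiation and a night in transit.

We can start with the water. In a dry scaffold, radiation mostly damages the polymer directly, but in a wet one it also generates hydroxyl radicals throughout the pores. At 25 kGy, we get roughly 7 millimoles of these per litre over the exposure, and the buffer offers little protection. Our starting blend contains only roughly 10 millimoles of gellan repeat units per litre. Even if a small share of the radicals cuts gellan, that means many breaks per chain. Gelatin and elastin can undergo both cleavage and cross-linking, so we may recover some stiffness, but we have only a 10% margin and no reason to expect those effects to cancel.

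Next we have the buffer salts. Gellan's junctions are strengthened by calcium, and we are bathing them in abundant sodium, which exchanges with it, and phosphate, which can bind or precipitate it. The reference test allows only an hour for exchange, whereas the shipped tubes soak throughout sterilization and transport. The covalent links should help keep the tubes intact, but they will not replace the stiffness lost from those junctions. This also pushes us towards softening.

So we should expect the recipient to measure a changed material, most likely below 45 kPa at 1 Hz and outside acceptance. The exact value, including how much protein cross-linking offsets the loss, needs a test. We should compare tubes soaked for the same time with and without irradiation, and also try irradiating them dry and hydrating just before use. Acceptance must then be established on the sterilized, shipped product.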